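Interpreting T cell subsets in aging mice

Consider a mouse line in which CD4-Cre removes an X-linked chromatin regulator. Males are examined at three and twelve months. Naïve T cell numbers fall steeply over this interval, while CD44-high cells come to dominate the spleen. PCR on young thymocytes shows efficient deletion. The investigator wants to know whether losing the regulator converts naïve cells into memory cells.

Suspect replacement before conversion. Rare undeleted cells can proliferate as mutants vanish, becoming CD44-high, and thymic PCR cannot reveal this later takeover. Sort naïve and CD44-high subsets of CD4 and CD8 cells at both ages, even where frequencies look normal, and test each for floxed and deleted alleles. For this hemizygous gene, floxed-exon qPCR gives the undeleted cell fraction directly as 2^(−ΔΔCt), relative to an unaffected locus and Cre-negative floxed male cells. An undeleted population indicates that mutants persist or compete poorly. It provides no evidence that they become memory cells.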